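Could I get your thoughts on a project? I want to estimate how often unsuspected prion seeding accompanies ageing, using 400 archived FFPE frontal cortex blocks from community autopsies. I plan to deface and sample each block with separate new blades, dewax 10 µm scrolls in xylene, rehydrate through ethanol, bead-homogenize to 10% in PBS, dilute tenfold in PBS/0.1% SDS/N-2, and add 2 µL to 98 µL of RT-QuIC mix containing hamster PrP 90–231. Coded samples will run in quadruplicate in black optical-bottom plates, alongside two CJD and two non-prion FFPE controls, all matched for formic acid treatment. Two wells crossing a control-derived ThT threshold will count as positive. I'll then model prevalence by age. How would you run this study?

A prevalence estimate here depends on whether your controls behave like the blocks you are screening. True cases will probably be rare, so a few false reactions among 400 could dominate the age model. New blades address carryover, but two negative brains leave background at your input, 10⁻² tissue, almost untested.

Principles alone would suggest that so much brain inhibits the reaction. Only experimental findings in FFPE tissue, so far limited, indicate otherwise: dewaxed homogenate amplifies at 10⁻² to 10⁻³, and negatives can give sporadic signal there, though not in every laboratory. Your prevalence could therefore be inflated while both negative controls pass.

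First run dozens of identically processed negatives beside strong and weak positives from 10⁻² to 10⁻⁸, recutting reactive negatives to exclude carryover. Then screen at the single dilution with the best separation, using a threshold from those negatives. The leading candidate is 10⁻⁴, or 1:1,000 of your homogenate, at some cost in sensitivity.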